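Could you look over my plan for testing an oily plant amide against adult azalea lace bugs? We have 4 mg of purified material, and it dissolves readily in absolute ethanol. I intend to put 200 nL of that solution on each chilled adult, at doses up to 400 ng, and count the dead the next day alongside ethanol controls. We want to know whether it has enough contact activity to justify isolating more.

A quick negative from this design could make you abandon a potent compound. Lipophilic material can dissolve completely yet barely act by contact, probably because it spreads and penetrates poorly on waxy cuticle. Potency can be understated tenfold or more, so put 0.01% Tween-80 in every dose and control from the start.

1. Bring 100 µL of Tween-80 to 10 mL with ethanol, then dilute a hundredfold in ethanol.
2. Dissolve the amide in this vehicle at 2 mg/mL, giving 400 ng per droplet. Make four threefold dilutions in the same vehicle.
3. Treat about ten adults per dose on the abdomen in each of three cohorts.
4. At 24 hours, check that vehicle mortality is below 10%. Correct with (T − C)/(1 − C), using the treated and control proportions dead, and fit the curve.

Evidence for this effect covers few compounds and species, so also test your top dose without Tween-80, against its own control. Try other adjuvants, other solvents or higher doses only if both versions fail.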